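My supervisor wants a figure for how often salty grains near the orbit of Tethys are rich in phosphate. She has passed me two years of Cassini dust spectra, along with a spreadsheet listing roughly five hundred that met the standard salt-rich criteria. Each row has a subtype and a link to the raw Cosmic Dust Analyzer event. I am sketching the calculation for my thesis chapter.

The spreadsheet may already be missing phosphate grains. Whenever sodium's arrival starts the recording, its peak is absent, and they have no chloride or carbonate clusters to qualify by. So I'll add a trigger column. Provided the phosphate rows fall overwhelmingly under impact triggering, I'll filter the entire sheet to that mode and take their share there. I expect to lose about two-thirds of the rows and almost triple the percentage. Since this reasoning rests on very few grains, I'll look for overlooked phosphate patterns among the ion-triggered events left off the sheet.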